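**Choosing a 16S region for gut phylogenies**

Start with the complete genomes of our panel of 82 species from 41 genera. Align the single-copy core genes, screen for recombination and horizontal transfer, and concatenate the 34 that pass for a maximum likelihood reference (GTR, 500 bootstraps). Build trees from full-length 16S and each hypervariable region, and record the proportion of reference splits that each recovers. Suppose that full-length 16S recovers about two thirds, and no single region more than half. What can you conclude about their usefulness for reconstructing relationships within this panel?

An unrooted, fully resolved tree of 82 species has 79 internal splits. Full-length 16S therefore recovers about 53, and the best single region no more than about 39. This ordering makes sense, since the whole gene offers roughly 1,500 positions, while a region offers at most a few hundred, too few to resolve many short branches.

The scores depend on the reference, so consider whether a few long or fast-evolving genes could have steered the concatenation. That would matter if those genes had a different history from the rest, but the 34 are single-copy core genes already screened for recombination and transfer, the main sources of such conflict. Together they supply tens of thousands of positions. A few reference splits may still be wrong, and the bootstraps will point to the weak ones, but every candidate is scored against the same tree. To erase the gap, errors would have to favor full-length 16S over its own regions at a dozen or more splits, and there is no reason to expect that.

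Full-length 16S is thus more useful than any single hypervariable region for reconstructing relationships in this panel, although it still misses about a third of the core-genome splits. Single regions miss at least half and give only a coarse outline. Choose the full-length gene when limited to 16S, and use the core genes when detailed branching order matters.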